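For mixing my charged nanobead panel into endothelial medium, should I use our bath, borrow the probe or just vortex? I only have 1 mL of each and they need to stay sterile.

Start with vortexing alone. Well-dispersed stocks often need nothing more, and sonication in serum-containing medium can itself clump aminated polystyrene beads. Skip the probe, which in 1 mL risks contamination, heating, foaming and sample loss.

Vortex each stock and remove only what you need into a sterile screw-cap tube in the hood. If a stock is aggregated, bath sonicate that aliquot before it meets the medium, for about five minutes in cool water, keeping the cap above the waterline. Wipe the tubes with 70% ethanol, then add the beads to warm complete medium and mix immediately by pipetting or gentle vortexing. Dose after a consistent interval, ideally within 15 minutes.

Watch the positively charged beads most closely, as they are the likeliest to clump, especially in low-serum endothelial medium. Beads and media differ, so check each type once by DLS if you can, with and without the bath, and keep it only where it helps. If they aggregate either way, try a lower concentration or precoating with serum or BSA, treating the whole panel alike because this affects uptake.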